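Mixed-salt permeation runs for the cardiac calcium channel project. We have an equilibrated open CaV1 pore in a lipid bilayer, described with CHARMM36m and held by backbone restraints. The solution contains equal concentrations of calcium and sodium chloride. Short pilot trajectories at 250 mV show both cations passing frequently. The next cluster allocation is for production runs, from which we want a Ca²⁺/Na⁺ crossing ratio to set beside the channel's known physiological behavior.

Counts like these arise when an applied field drives ions through the pore, and the field is often raised to make crossings frequent. However, selectivity depends on resident Ca²⁺ blocking Na⁺, and a simulated preference of tens to one can vanish by 200 mV. The pilot ratio therefore cannot stand for physiological selectivity. Step 3 matters most.

1. Calculate effective voltage as V = fELz, from the charge-scaling factor, input field and box height, so that comparisons use matched voltages. Conductance is Nq/(tV) for N crossings in time t, with q unscaled.

2. Scale ions and charged side chains, remove overlapping NBFIX corrections to avoid correcting twice, and refit the calcium radius to a Ca–water oxygen distance of 0.242 nm. Starting from 0.87, tune f against experimental conductance near 100 mV. Because f is system dependent, validate against unfitted cations or mutants.

3. Run mixtures at about 100 mV or less. Expect a few Ca²⁺ crossings per microsecond, and plan replicates totaling tens of microseconds. Report higher-voltage ratios separately. A linear single-salt current–voltage curve does not justify pooling, since it tests no competition.

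4. At each voltage, compare Na⁺ conductance and filter occupancy with and without Ca²⁺. A working block suppresses Na⁺ conductance by a factor of hundreds.

5. Report counts and a 95% interval. With only a few Na⁺ events, the ratio is uncertain severalfold in either direction.

6. Cross-check with free-energy profiles that include the incoming third Ca²⁺, since omitting it can roughly double the calcium barrier. The estimate exp(ΔΔG‡/RT) ignores the field and alternative pathways, so it does not predict driven crossings.

The evidence for this threshold is thin, and the mechanism is unestablished. Test a lower voltage before claiming that selectivity rises further below 100 mV, and do not infer that real channels lose it at 200 mV.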